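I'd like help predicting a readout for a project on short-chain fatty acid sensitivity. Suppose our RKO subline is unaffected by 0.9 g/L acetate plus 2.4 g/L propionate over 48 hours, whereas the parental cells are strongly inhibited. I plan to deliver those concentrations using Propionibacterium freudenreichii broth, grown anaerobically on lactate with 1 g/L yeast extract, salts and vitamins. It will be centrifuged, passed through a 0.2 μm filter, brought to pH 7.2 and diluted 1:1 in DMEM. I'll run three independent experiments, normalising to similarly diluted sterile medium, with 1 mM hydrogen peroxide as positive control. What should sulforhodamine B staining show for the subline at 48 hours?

When the medium is changed, an RKO cell meets roughly 15 mM acetate and 32 mM propionate at near-neutral pH. The acids enter within minutes and remain available throughout the 48 hours. They are the same molecules whether supplied as salts or made by bacteria, so the subline's tolerance should carry over. The cell also receives half-strength DMEM, but so does its control.

It additionally meets whatever passed through the filter, including bacterial proteins. To change the result, these would have to inhibit growth substantially after twofold dilution. That is unlikely here: P. freudenreichii is a food organism not known for potent cytotoxic proteins, it has no lipopolysaccharide, and 1 g/L yeast extract contributes little material, which is also present in the control. Soluble protein is largely washed away before staining, so it should not inflate the signal either.

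The control is slightly imperfect because it retains lactate that the bacteria would have consumed. However, fermentation replaces lactate with about the same molar amount of acetate and propionate, so the salt loads should be broadly similar. Neutral lactate might shift growth modestly, but is unlikely to produce a large difference.

The subline should therefore give sulforhodamine B staining close to the diluted sterile-medium control, roughly 100%, while peroxide should reduce it markedly. Parental cells treated alongside should be strongly inhibited. This assumes the undiluted broth contains about 1.8 g/L acetate and 4.8 g/L propionate, so that dilution delivers the intended doses.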